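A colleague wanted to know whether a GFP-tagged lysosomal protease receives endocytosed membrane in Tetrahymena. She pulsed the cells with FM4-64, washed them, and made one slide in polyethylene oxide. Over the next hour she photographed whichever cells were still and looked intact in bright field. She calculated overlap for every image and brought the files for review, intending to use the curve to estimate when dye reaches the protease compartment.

The curve cannot yet be read as a delivery time, because chase time and time under the coverslip advanced together. Tetrahymena held still, especially in this polymer, become more likely to contain apparent multivesicular phagosomes loaded with FM4-64. Overlap could rise if these contain the protease or autofluoresce, and fall if they are dark in green. Both effects are predictions, but either could distort the kinetics.

The essential correction is to vet cells in the FM4-64 channel, since bright field is insufficient. She should hide GFP, search the full depth for large labeled bodies filled with smaller vesicles, and measure only cells with few or none. The criterion should be fixed beforehand, and every rejection should be counted. Her existing single planes could miss bodies above or below focus.

She should also run the chase in swimming culture and mount a new aliquot for each time point. To test for a mounting effect, she can compare an old slide with a fresh one at the same time after the pulse. A difference between them would implicate the mount, since the dye has had equally long to travel.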